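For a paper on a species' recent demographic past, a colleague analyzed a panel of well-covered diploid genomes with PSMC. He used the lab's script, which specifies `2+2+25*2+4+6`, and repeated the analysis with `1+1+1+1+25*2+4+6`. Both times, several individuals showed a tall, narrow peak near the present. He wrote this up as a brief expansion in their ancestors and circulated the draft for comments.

Genomes of the same species can respond in opposite ways to splitting PSMC's first interval: some lose a spurious peak, and others gain one. Both of his settings split that interval, so their agreement does not establish an expansion.

He should add `4+25*2+4+6` for everyone, with the remaining options untouched, and plot each individual's three curves together. A one-interval peak missing from any curve is probably artificial. One that remains throughout leaves that period undecided.

Each individual should then get its least spiky pattern, judged by an interval's height relative to its higher neighbor. Broad rises should not count against a run, and unsplit is fine when nothing spikes.

After confirming that deep history is stable and population members resemble each other, he should bootstrap those choices and document them, with his rule and the other curves in a supplement. Contrasts between individuals must also show up under matching patterns.

How often splitting misleads is unknown, so he should compare with SMC++. No setting rescues the last thousand or so generations.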